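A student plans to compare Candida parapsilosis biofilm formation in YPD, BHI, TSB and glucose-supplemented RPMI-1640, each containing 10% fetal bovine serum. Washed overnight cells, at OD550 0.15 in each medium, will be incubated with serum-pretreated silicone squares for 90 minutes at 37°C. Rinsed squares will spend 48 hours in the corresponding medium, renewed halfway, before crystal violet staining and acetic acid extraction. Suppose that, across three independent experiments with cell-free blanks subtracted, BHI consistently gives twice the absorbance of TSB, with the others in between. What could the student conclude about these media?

Let's follow one yeast cell. It leaves an overnight culture, gets washed, and lands in warm medium with serum. Over 90 minutes it resumes growth, settles and perhaps grips the serum-coated silicone. If it survives the rinse, it has two days and one fresh feed in which to bud, form pseudohyphae and make matrix. By staining time it may be short of nutrients, but it still belongs to an attached community, and crystal violet will bind it whether or not it is active.

Could BHI simply have helped more cells stick at the start? Our cell does meet the test medium during attachment, so that is possible. For seeding alone to explain the result, we would need roughly twice as many founders, with that lead preserved for 48 hours. But every square has the same serum coating and inoculum, and a twofold lead is only one doubling, which tends to fade as nutrients and space become limiting. More importantly, attachment is part of forming a biofilm. A medium that improves it has a real advantage in the comparison we asked for.

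Our cell could also be swept away at the medium change or final rinse if its biofilm is fragile. We would need to lose about half the TSB material, and little from BHI, to create the whole gap. That should show as visible sloughing, and we have no particular reason to expect it with gentle, identical handling. Dye bound to medium or serum on the silicone is covered by the blanks.

So the student can conclude that, for this strain on serum-treated silicone with 10% serum, BHI supports the most retained biofilm at 48 hours and TSB the least, with YPD and RPMI intermediate. The difference is about twofold in crystal violet-stained biomass, which includes cells and matrix and reflects attachment and subsequent growth together. BHI is the sensible choice for maximising biofilm in this assay.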